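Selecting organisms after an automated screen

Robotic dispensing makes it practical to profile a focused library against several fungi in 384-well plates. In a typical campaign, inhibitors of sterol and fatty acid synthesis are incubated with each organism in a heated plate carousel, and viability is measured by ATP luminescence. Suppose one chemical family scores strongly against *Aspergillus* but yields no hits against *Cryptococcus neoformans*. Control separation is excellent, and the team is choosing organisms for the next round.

Good control separation shows that an assay is reliable under the conditions used. An ordinary carousel holds room air, however, and infected tissue contains over a hundred times as much CO2. Because CO2 can increase cryptococcal sensitivity to membrane-directed compounds, a precise screen can still discard an active family. The remedy is to repeat the cryptococcal arm in both air and 5% CO2, **including the compounds that scored as inactive**.

Dispense two copies of a twofold dilution series, spanning 0.125–64 µg/mL where soluble, with fluconazole as a comparator. Use RPMI 1640 containing 165 mM MOPS at pH 7. Exclude serum and Tween 80 from all dispensing fluids, as both provide fatty acids. Fill the copies from one cell suspension and fit gas-permeable seals. Incubate one copy in each atmosphere for 72 hours at 35°C, resetting any incubator normally kept at 37°C.

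Normalize luminescence to untreated wells from the same atmosphere. Otherwise, slower growth in CO2 could be mistaken for drug action. Reject runs with weak control growth or drifting pH.

Since luminescence is a different endpoint from a visual MIC, confirm the findings in paired 96-well plates at 1,000 cells/mL and 200 µL per well, reading complete inhibition. For each isolate, the shift equals the MIC in air divided by the MIC in CO2. Reproducible shifts of fourfold or greater are credible, and an off-scale air result sets only a lower limit. Suspected desaturation inhibitors also warrant an oleic acid checkerboard under CO2. Restored growth points to the pathway, although it neither proves a target nor condemns the candidate.

Record both MICs with their conditions. Carry *C. neoformans* forward when CO2 potency approaches that against *Aspergillus*, and lower its priority when neither atmosphere reveals activity. This practice rests on a small range of compounds, so measure each one. It does not establish therapeutic efficacy or imply similar behavior in other fungi.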